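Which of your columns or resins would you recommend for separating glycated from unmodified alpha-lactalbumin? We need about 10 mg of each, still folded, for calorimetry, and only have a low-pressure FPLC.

I don't have a product range of my own, but I'd use m-aminophenylboronic acid agarose, which works at low pressure and elutes gently enough to keep alpha-lactalbumin folded. Try 1 mL with 1 to 2 mg of protein first, since capacity and the glycated fraction will set your scale. Run untreated protein too, as the best salt level depends on the protein and resin.

1. Pack about 15 to 20 mL and equilibrate in 100 mM ammonium acetate (or try 50 mM HEPES or EPPS) with 1 mM calcium chloride at pH 8.5. Start without NaCl or magnesium, since extra salt can make an acidic protein like this bind even when unglycated. Calcium stabilizes the fold, so omit any EDTA in the supplier's protocol. Avoid Tris, which competes for boronate.

2. Dialyze or desalt thoroughly into that buffer to remove free sugar. At 30% glycation, allow about 50 mg of protein to recover 10 mg of the bound form.

3. Load at about 0.5 mL/min, within the resin's pressure limit, and wash to baseline. Elute with three to five column volumes of the same buffer containing 400 mM sorbitol, as less can leave protein behind.

4. Regenerate as the supplier directs and pass the flow-through over again to catch remaining glycated protein.

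5. Concentrate each pool with a 3 kDa membrane, check its composition by intact MS, and confirm folding by near-UV CD. The bound pool will still be a mixture of sites and numbers of additions, which may broaden a DSC transition.

Only if much glycated protein escapes, try more salt or 20 to 50 mM magnesium chloride, and check that untreated protein still flows through. If untreated protein sticks, lower the salt as far as runs stay repeatable, then try a polyacrylamide boronate gel, but check its mass too, as milk-derived material can already be glycosylated or lactosylated. Lactose adducts can bind less well than glucose adducts, so for those a shallow salt gradient on a Q anion exchanger is a reasonable fallback.

Before calorimetry, dialyze both pools exhaustively against the same batch of buffer and keep the final dialysate as your reference. Residual sorbitol or unequal calcium can shift the melting temperature and pass for an effect of glycation.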